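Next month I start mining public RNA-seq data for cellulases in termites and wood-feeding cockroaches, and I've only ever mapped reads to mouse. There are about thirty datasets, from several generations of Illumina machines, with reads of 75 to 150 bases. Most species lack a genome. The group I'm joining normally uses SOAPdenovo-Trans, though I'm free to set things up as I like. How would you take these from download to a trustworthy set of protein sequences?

I'd assemble each species separately with rnaSPAdes, which adapts its k-mers to read length. Trinity is a good second assembler. SOAPdenovo-Trans is fast and light, but can recover far fewer full-length genes, especially from gently trimmed reads.

- Download with prefetch and fasterq-dump, recording tissue, strandedness and library selection. Termites' own cellulases come mainly from salivary glands or midgut, and poly(A) selection loses most bacterial transcripts.
- Run FastQC, then fastp with gentle trimming and a minimum length of 36. Check older runs for Phred+64 encoding and trim poly-G tails from NextSeq and NovaSeq data. For SOAPdenovo-Trans, use Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if a quarter of the reads go. The gain may vary, so compare both trimmings in your pilot, including k = 21.
- Assemble, then check BUSCO insecta completeness and read mapping, hoping for over 80% on both, though single tissues score lower.
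- Predict proteins with TransDecoder, keeping Pfam-supported ORFs, and collapse them within species using CD-HIT at 98%.
- Find candidates with dbCAN, especially GH9, GH1, GH5, GH7 and GH45.
- Confirm full domains, catalytic residues and even read coverage, then build gene trees to separate host, protist and bacterial enzymes. GH9 is usually the host's, while GH7 usually comes from gut protists.

Pilot everything on one old and one recent dataset, including Reticulitermes or Coptotermes, whose known GH9 enzymes provide a positive control. Before calling any gene absent, search the reads directly with DIAMOND.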